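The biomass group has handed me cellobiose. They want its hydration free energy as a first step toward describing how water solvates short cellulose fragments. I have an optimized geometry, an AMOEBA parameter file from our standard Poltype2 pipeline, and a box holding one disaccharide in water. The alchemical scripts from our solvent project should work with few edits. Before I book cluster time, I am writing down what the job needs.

A quick run would probably make cellobiose look too weakly hydrated, by many kcal/mol. Standard pipelines shrink hydroxyl oxygen quadrupoles to 0.7 or 0.6, a correction meant for small alcohols. At 0.7 I would lose around 1 kcal/mol per hydroxyl, and I have eight of them.

So I will first compare my file with the unscaled gas-phase multipoles. Wherever an oxygen quadrupole was reduced, I will divide all its components by the factor applied, adding no scaling to the hydrogens.

Then I need three replicates of the switching-off free energies, combined as vacuum electrostatics minus aqueous electrostatics minus aqueous van der Waals. Their spread supplies my error bar. I expect to land within a couple of kcal/mol of the reference, about −40, provided our multipoles came from grid-based distributed multipole analysis. Sugar references are uncertain, so I will also check hydrogen bonding against ab initio work.

My handover must warn that full quadrupoles worsen the already slow diffusion in concentrated sugar solutions. Nobody should assume they help above about 0.5 mol/kg.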